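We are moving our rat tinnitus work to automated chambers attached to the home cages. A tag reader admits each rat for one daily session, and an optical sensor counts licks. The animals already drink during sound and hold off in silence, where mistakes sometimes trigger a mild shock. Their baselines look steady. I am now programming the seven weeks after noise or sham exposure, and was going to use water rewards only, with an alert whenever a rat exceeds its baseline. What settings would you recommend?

Leave the shock enabled, or suppression will weaken and your shams will trigger alerts too. Automation does not change that learning. Tie each rat's final training current and schedule to its tag, and lock both for all seven weeks. Punish no more than half of silent licks, never within the first two seconds, with ceilings of two shocks per preceding sound band and ten per session. Tinnitus-like licking can persist under such light punishment, though relearning cannot be excluded. Since your apparatus is new, verify that shams remain within baseline before trusting alerts.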